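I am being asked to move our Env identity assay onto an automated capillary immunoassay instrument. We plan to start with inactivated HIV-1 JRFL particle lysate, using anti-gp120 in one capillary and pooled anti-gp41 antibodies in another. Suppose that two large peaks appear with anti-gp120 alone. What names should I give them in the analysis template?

I should hold off naming both gp120. On conventional Westerns of 293T-derived REJO, a seven-antibody gp41 cocktail misses an upper Env band that the gp41 antibody 2F5 stains weakly, and that band probably contains gp160. This disagreement is unproven for JRFL or capillaries, but JRFL carries the epitope, so 2F5 is my starting point. I will run a parallel Western with it at 2 µg/ml, checking both reagents against Env-free particles and gp160 matched to the upper band's anti-gp120 signal. I will name the peaks after that comparison.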